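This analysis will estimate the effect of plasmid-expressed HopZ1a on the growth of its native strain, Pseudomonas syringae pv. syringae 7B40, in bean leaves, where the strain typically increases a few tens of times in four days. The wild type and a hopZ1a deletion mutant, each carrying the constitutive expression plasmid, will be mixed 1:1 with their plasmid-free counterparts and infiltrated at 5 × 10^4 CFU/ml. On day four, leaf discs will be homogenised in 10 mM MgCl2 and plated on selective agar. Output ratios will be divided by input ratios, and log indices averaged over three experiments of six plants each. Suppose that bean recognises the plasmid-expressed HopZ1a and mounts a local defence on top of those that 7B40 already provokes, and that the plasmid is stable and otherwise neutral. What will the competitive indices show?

Each index measures the four-day increase of the plasmid-bearing strain divided by that of its plasmid-free partner. At 5 × 10^4 CFU/ml, bacteria are sparse enough to establish mostly separate microcolonies, so a local defence will act mainly on the cells that provoke it. With a stable and otherwise neutral plasmid, a deficit can be assigned to the expressed HopZ1a.

Since 7B40 already grows modestly in bean, we should consider whether there is room to see further restriction. The effect would be hidden if the plasmid-free bacteria barely multiplied and the added defence only stopped growth, or if colonies were too few to count. Here the reference population increases a few tens of times, which is roughly five doublings. Taking thirtyfold as an illustration, a strain held to a tenfold increase would give an index of about 0.3, one held to threefold would give 0.1, and one stopped completely would give about 0.03. Killing would push it lower still. Even the starting population, very roughly a few hundred cells per square centimetre of leaf, can be counted at low dilution. There is ample range, and pairing the strains within each leaf removes much of the variation between plants.

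For each background, we will compare the mean log index with zero, accounting for the grouping of eighteen plants into three experiments, and report the back-transformed mean with its confidence interval. The deletion background measures the effect of HopZ1a against a competitor with none. The wild-type background measures what constitutive expression adds to the native copy, so its reduction may be smaller.

The exact values will depend on the strength of the added defence, but the competitive indices should fall below 1 in both backgrounds, showing that plasmid-expressed HopZ1a further restricts 7B40 growth in bean.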